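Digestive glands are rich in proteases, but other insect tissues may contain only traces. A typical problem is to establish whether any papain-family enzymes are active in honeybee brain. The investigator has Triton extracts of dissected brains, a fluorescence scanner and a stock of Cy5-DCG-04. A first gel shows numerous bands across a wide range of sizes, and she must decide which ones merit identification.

Treat the probe with dilute base before adding it to such an extract. As sold, it is an ethyl ester, and where targets are rare, nonspecific labelling may account for most of the pattern. Inhibitor controls expose this background but leave faint proteases obscured. The free acid can give a cleaner lane.

Prepare it fresh by holding 100 µM probe in 10 mM NaOH and 10% DMSO for one hour, at room temperature and away from light. Longer exposure risks damaging the reagent. Dilute it a hundredfold into extract containing 50 mM sodium acetate, pH 5.5, and 2 mM DTT. Allow an hour of labelling in darkness, then stop with hot reducing SDS buffer and scan the resulting gel.

Support for this practice is qualitative, and individual enzymes may favour either form. With a new tissue, therefore, run matched amounts labelled with ester and acid, each with and without 30 minutes of pretreatment in 10 µM E-64. Pursue only the competed bands. Hydrolysis may be unnecessary for abundant enzymes, and the ester remains the better choice for intact cells.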